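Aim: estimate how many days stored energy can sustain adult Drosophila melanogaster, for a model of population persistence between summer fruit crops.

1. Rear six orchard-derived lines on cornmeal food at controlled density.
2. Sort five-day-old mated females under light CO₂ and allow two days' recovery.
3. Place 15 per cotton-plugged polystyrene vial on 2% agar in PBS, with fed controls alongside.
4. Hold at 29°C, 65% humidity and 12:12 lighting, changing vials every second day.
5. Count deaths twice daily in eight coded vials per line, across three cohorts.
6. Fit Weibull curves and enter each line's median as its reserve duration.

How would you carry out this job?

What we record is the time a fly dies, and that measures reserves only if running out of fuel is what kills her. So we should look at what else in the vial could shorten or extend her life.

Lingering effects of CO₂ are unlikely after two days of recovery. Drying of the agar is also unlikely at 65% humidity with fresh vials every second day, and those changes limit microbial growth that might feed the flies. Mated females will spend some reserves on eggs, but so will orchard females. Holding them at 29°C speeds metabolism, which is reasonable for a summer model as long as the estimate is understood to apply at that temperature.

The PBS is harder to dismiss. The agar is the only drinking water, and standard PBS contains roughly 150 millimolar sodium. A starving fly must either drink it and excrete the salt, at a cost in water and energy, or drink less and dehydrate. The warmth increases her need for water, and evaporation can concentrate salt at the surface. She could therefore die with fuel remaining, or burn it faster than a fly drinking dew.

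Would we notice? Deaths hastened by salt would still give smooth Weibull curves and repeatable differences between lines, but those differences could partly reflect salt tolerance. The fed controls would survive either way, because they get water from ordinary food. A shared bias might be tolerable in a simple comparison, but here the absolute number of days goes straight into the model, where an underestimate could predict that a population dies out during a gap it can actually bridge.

We should put the same question to any replacement: could a fly die on it with fuel left? On plain water agar she escapes the sodium, but she goes on losing ions in excreta and eggs with nothing to restore them. We do not know whether that matters within a few days, and the curves would look just as smooth if it did. A moderate mineral supply guards against both excess and shortage. Comparing media would reveal a penalty, since flies with equal reserves should last equally long if reserves are all that count. Even the best medium, though, would not prove that the stores had run out.

I would therefore use 2% agar with just the salts, trace metals and buffer of the chemically defined holidic diet, checking it against PBS and water agar in the first cohort and following every vial to the last death. I would also compare triglyceride and glycogen in flies near death with starting levels. We should give the model the medians from the medium that sustains flies longest, treating them as minimum estimates if much fuel remains.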